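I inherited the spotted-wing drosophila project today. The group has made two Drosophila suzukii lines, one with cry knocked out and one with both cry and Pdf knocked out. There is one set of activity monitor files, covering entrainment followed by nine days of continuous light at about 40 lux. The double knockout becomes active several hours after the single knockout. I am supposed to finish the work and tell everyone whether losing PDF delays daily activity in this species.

Before I write "delays," I need brighter light. In D. melanogaster lacking both genes, activity can look hours late in dim light and hours early in bright light, while cry controls hardly move. Another run at 40 lux could agree perfectly and still hide that. Whether suzukii behaves this way is unestablished, so I will test it.

I'll put about 30 flies per line at each of 30, 300 and 1,000 lux, measured at the tubes, with matching lamps, entrainment and temperature. I'll record nine days for period and rhythmicity, but take each fly's fitted cosine peak on day two, since the double knockout's rhythm may fade within five cycles.

At each level, I'll subtract the cry circular mean from the double knockout's and wrap it as ((difference + 12) mod 24) − 12. Bootstrapping flies will show whether that gap changes with brightness. Any jump near twelve hours calls for intermediate levels.

Then I'll repeat the series. Unless the delay holds throughout, my conclusion will name the intensity beside each direction.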